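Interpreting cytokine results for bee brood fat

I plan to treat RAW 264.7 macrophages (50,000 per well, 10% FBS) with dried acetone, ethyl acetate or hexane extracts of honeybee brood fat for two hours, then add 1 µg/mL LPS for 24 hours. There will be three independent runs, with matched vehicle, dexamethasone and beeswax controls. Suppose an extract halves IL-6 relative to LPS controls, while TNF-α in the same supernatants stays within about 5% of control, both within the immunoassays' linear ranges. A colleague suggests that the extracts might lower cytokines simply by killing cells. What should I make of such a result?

Your colleague's explanation makes a prediction that you can check in the same supernatants. If IL-6 halved because the extract killed about half the cells during pretreatment or early stimulation, TNF-α should also fall substantially. It stays within about 5%, and because both assays are in their linear ranges, assay saturation isn't hiding a drop. General cell loss, or a general shutdown of protein synthesis, fits that result poorly.

If the interpretation nevertheless proved wrong with all your controls looking fine, I would look first at timing. TNF-α rises earlier than IL-6, so late injury could affect IL-6 disproportionately. To explain everything, though, the extract would have to leave the cells essentially unharmed through two hours of pretreatment and nearly all their TNF-α production, then disable them quickly enough to remove half the IL-6. Those production periods overlap considerably in strongly stimulated RAW 264.7 cells, so I would expect injury that severe to dent TNF-α as well. It remains possible, but is the less likely explanation. Selective regulation needs no such coincidence, because IL-6 is a secondary response gene with induction requirements that TNF-α doesn't share.

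The other step your controls can't see is interference by the extract with IL-6 detection. That would require a twofold loss in one washed sandwich assay while sparing the other, in diluted samples that already contain serum lipids, which also seems unlikely.

I would read the result as a selective reduction of LPS-induced IL-6 output that simple killing doesn't explain. Report it that way, without claiming broad anti-inflammatory activity, general NF-κB inhibition or a particular active compound. If you also want to call the dose non-cytotoxic, add a live/dead count on the same wells at 24 hours, which would address late injury directly. The extract would be worth taking into a dose response.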